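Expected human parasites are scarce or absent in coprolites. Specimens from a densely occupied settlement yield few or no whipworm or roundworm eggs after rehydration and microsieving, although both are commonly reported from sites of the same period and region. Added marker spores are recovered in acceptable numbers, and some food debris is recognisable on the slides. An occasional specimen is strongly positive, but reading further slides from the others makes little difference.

The likeliest explanation is that many of the specimens really contain few eggs, either because they aren't human or because their producers were lightly infected. Good marker recovery and the occasional strong positive suggest that the method basically works, so I'd stop reading extra slides.

Check the source first. Dog droppings are common in settlements, preserve well and contain much the same food debris. Abundant bone fragments in a chalky matrix are a quick clue, and host DNA on several negatives and positives will give a firmer answer. Include ones that look human or have human sterol and bile acid profiles, since those may not exclude a dog. Shotgun sequence a few million reads each and compare dog with human counts, checking damage and blanks. Treat specimens dominated by dog DNA as possibly canine, and those with only lipid evidence as unconfirmed. If the negatives prove human, the pattern is still plausible, because a minority of people usually carry most of the worms. Published comparisons also often rest on latrines, which pool many people's faeces.

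Next comes uneven preservation. Added spores measure laboratory losses, and tough plant debris can outlast eggs. Look for thinned or broken shells and roundworm eggs stripped of their knobbly coat, which are easily overlooked. If positives cluster in sealed or consistently wet contexts and negatives in freely draining ones, suspect decay and treat those negatives as uninformative.

The remaining possibility is that eggs are trapped in undispersed matrix, while the loose marker spores pass through. Crush and examine some coarse residue. If lumps persist, give a fresh 0.5 g at least 72 hours in 0.5 percent trisodium phosphate, or treat mineralised material with 10 percent hydrochloric acid dropwise until it breaks down, then rinse. Check the fraction passing your finest sieve too, since narrow whipworm eggs can slip through a 25 micron mesh that retains Lycopodium. Run a strong positive alongside.

If none of this changes the counts, test latrine or pelvic sediment for a better view of the community, or try parasite DNA on a subset, though a negative says little when eggs are scarce. Report eggs per gram with detection limits, and calculate the proportion positive among confirmed human specimens only.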